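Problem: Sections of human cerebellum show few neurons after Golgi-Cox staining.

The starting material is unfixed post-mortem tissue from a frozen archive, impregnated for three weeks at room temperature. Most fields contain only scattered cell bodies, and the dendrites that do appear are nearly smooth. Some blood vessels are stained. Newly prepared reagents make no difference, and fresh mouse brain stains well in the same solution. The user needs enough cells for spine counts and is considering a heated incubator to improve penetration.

Likely cause: The thawed tissue is digesting itself during incubation. This resembles poor penetration, but extra heat accelerates the damage.

Remedy: Start again with a new piece and impregnate it in an ice-water bath for 30 days. Expect roughly three to four times as many neurons and many more spines, with somewhat shorter visible dendrites.

1. Chill a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate. Do not substitute a silver nitrate stain, which mainly labels vessels in the cold.
2. Cut the tissue to 3 mm while it is barely thawed, and submerge it promptly.
3. Seal the jar, exclude light and maintain the ice. A 4 °C refrigerator is the next best option.
4. Replace the solution, always chilled, on days 1, 8, 15, 22 and 28.
5. On day 30, move the tissue to 30% sucrose for three days, then cryosection it.

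Check: Judge completion by spines and branches, because soma counts plateau earlier. Exclude vessels when tracing. Replication is limited, so confirm the improvement within one donor, region and depth.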